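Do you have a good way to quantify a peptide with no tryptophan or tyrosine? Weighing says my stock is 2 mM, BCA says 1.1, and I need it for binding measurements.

I'd use absorbance at 205 nm, where the peptide bond absorbs. Calculate the extinction coefficient from your sequence with the Anthis and Clore method, which has a free online calculator and includes side-chain contributions. For a rough check, a 1 mg/mL solution gives an absorbance of about 31 in a 1 cm cell.

Dilute to around 10 to 25 µg/mL in water or dilute phosphate, and read three independent dilutions in a quartz cuvette, aiming for an absorbance of 0.3 to 0.8. Blank with identically diluted stock buffer. DMSO, DTT, HEPES and high chloride all absorb here, so check that the blank itself is low. Use low-binding tubes, since dilute peptides stick to plastic. Expect accuracy of roughly 10%. If the background is troublesome, 214 nm is more forgiving, with its own sequence-based coefficient.

Neither of your current numbers is reliable. Lyophilised peptide is commonly only 60 to 80% peptide by weight, the rest being counterions and water, and the purity on the certificate doesn't account for this. That would put your stock nearer 1.2 to 1.6 mM. BCA depends on length and composition, so a BSA standard can mislead in either direction.

If the Kd needs to be accurate, or your buffer rules out far-UV readings, send an aliquot for amino acid analysis and use that to calibrate the stock. Quantitative proton NMR against a known standard is just as useful if you have a spectrometer handy and a resolved methyl signal. If the peptide carries a fluorophore, simply use the dye's absorbance.

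Spin the stock before measuring, then freeze single-use aliquots so that every titration shares one concentration. Any error in the titrant's concentration carries straight into the Kd, but you can start now and rescale later. Next time you order, add a terminal tyrosine or tryptophan away from the binding motif.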